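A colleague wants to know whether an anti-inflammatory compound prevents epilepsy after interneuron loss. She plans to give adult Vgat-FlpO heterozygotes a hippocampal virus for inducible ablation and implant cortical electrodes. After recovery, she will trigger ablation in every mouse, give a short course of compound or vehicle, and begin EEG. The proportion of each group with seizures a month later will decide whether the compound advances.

A result from this plan could count mice that were epileptic all along as failures of prevention. In an affected colony, something like one carrier in two has spontaneous seizures after injection and implantation, with no cells ablated. A useful compound could look weak, and an uneven allocation of those mice could flatter a useless one. The effect is documented in adults from a single C57BL/6N colony, so she needs to look at her own.

I recommend these changes, which cost an extra recording week and have not been benchmarked against other designs.

1. Leave two weeks for recovery, then record continuous video-EEG from every carrier for one week before triggering ablation.

2. Inspect all the baselines. Any seizures show that the problem is present, though not where it comes from. One quiet week does not clear an individual, because rare or deep seizures can be missed, so simply discarding the seizers is insufficient.

3. Add carrier littermates that have identical surgery but no ablation, and divide them between compound and vehicle. They share the background susceptibility and show whether the compound acts on it.

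4. Randomize to the four groups, balancing baseline seizure frequency.

5. Record throughout treatment and for four weeks beyond it. Analyze each week separately, since an early surge does not establish lasting epilepsy.

6. Establish what ablation does in the vehicle groups first. Quiet baselines throughout, followed by persistent seizures only in ablated mice, support new epilepsy. If any carriers seized beforehand, subtract each mouse's baseline rate from its weekly rates and compare those changes between ablated and unablated mice.

7. Then test whether the compound shrinks that ablation effect.

She should judge the compound as a preventive only if step 6 supports new epilepsy. If the mice were already seizing, she should describe ablation as worsening their disease at most, and base advancement on whether the compound limits that worsening.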